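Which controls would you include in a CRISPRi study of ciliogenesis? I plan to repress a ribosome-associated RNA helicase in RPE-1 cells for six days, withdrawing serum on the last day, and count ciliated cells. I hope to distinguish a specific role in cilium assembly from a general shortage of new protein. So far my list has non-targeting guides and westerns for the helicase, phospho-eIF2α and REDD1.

The most valuable addition is a direct measurement of synthesis. With sustained glutaminyl-tRNA synthetase knockdown, U2OS cells lose about 70% of it while both of your markers appear undisturbed, conceivably because GCN2 is not engaged and REDD1 turnover compensates. Extending that to a helicase is an extrapolation, but it is reason enough to check.

On day six, take parallel cultures for each guide and label them for two hours with [³⁵S]methionine/cysteine in medium containing full nutrients and serum. Block one set with 100 µM cycloheximide 30 minutes before labeling. Determine acid-precipitable counts per cell, deduct the blocked value, and compare with the non-targeting guides.

Normal incorporation lets you omit further inhibitor controls. Otherwise, see whether an equivalent general slowdown impairs ciliation. One option is to titrate cycloheximide in control cells throughout the repression period, with daily replacement of drug and medium and the same serum withdrawal, then verify with lactimidomycin.

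Schedule the labeling alongside your first cilia counts, and let it decide whether you add the drug arm.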